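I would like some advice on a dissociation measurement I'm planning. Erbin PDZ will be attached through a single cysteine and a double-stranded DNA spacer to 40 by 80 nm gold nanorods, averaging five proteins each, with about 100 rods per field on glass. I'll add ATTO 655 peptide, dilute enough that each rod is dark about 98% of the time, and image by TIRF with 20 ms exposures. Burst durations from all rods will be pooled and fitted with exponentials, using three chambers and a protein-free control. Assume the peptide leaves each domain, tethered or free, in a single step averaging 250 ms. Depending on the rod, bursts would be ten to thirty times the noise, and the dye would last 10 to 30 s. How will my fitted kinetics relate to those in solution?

A burst ends when the peptide leaves or its dye bleaches, so we add those rates. Dissociation contributes 4 per second and bleaching 0.03 to 0.1. Rods differ in enhancement, but their mean bursts therefore span only about 244 to 248 ms, far too narrow a range to produce a resolvable second exponential.

Could five proteins per rod merge events? With rods bright 2% of the time, only roughly 2% of bursts will overlap another, lengthening the mean by around 1%. A released peptide diffuses clear within microseconds, making recapture by so few domains unlikely.

Could we miss events on dimmer rods? A typical burst spans about twelve frames at ten or more times the noise, so detection is comfortable throughout. About 8% last less than one frame, but dropping the short end of an exponential leaves its decay constant unchanged.

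We should therefore recover essentially the solution kinetics: a single exponential with a lifetime near 250 ms and an off-rate near 4 per second, with biases of a few percent at most. Pooling is fine. We can fit from two or three frames upward, accounting for that cutoff, with your protein-free control checking for background sticking.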